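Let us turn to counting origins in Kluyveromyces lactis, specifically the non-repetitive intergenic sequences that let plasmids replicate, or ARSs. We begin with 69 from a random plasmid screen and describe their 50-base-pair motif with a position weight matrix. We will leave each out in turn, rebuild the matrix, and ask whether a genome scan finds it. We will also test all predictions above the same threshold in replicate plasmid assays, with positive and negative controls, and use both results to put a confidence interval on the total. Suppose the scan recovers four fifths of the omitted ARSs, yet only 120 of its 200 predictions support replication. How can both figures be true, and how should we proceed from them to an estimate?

We notice first that the two figures have different denominators. Four fifths is sensitivity, the share of real ARSs that the scan finds. The 120 out of 200, or 60%, is precision, the share of predictions that are real. A scan can find most ARSs while also picking up sequences that match the motif but lack something else needed for replication, such as suitable flanking DNA.

We might wonder whether a simple matrix overlooks atypical ARSs and so leaves us undercounting. It will miss some, but that is what the leave-one-out test measures. Our 69 were isolated by function, without reference to the motif, so atypical ARSs had their chance to enter the sample and are represented in the fifth that the scan misses. To escape this correction, a class would also have to be underrepresented in the random screen, and a poor match to our matrix does not itself cause that.

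We therefore take the 120 confirmed ARSs as four fifths of the total, giving 120/0.8 = 150, with about 30 missed by the scan. We do not multiply by 60% again, since testing every prediction has already removed the false ones.

Most of the uncertainty comes from estimating sensitivity with 69 sequences. Its binomial standard error is about 0.048, giving a rough 95% interval of 0.71 to 0.89. Dividing 120 by these limits, we estimate about 150 ARSs, with an approximate interval of 135 to 170.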